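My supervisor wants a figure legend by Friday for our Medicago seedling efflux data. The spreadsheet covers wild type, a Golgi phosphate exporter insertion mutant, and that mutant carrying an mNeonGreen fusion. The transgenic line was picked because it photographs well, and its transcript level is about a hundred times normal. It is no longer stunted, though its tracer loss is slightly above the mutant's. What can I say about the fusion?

Writing "fails to complement" could label a perfectly good transporter as broken. At a hundredfold excess, a sliver of the protein may reach the plasma membrane and probably discharge phosphate there. We might have cured the secretory loss and opened another exit. For Friday, I can only say that growth is rescued and flux complementation remains unresolved.

To settle it, I need a minimum of two lines using the gene's own promoter, with expression measured relative to wild type. They go into one assay with the existing three genotypes. I will feed tracer for around two hours, wash cold, follow release into unlabeled phosphate, and divide counts in the medium by the total in medium and seedlings. Wild-type values would let me call the fusion functional.

Our photogenic line gets a separate gain-of-function panel. I will check sulfate for leakiness and hunt for faint fluorescence along stained cell edges, keeping settings constant across lines. Meanwhile, I can infiltrate wild-type leaves with the construct or empty vector. Even if release rises, surface transport remains an inference.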